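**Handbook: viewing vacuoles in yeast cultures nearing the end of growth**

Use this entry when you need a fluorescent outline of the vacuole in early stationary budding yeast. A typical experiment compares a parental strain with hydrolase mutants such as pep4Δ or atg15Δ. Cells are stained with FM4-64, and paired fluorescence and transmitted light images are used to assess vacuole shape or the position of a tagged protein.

FM4-64 takes far longer to reach the vacuole in early stationary phase, so a chase of about 3 hours replaces the 30 minutes used in log phase. In pep4Δ and atg15Δ cells, even that is often insufficient.

1. **Set the imaging time first.** Staining is scheduled backwards from it. Try 32 hours after dilution to OD600 0.2 in synthetic glucose medium with casamino acids at 30 °C, and confirm the stage on your growth curve.
2. **Collect cell-free spent medium from each culture.** Use it for the pulse, washes and chase as a precaution, because fresh medium can inhibit internalization of vacuolar membrane proteins.
3. **Apply 2 µM dye for 5 minutes, then wash.** Removing free dye gives the chase a defined start.
4. **Give wild type about 3 hours at 30 °C.** Earlier images can show endosomes that pass for vacuole fragments.
5. **Establish each mutant's chase separately.** This is the most important check, because identical timing can give unequal labelling. At 3, 4 and 5 hours, record the fractions of cells with clear rims and with surface or punctate signal. Adopt the shortest time at which rims reliably agree with transmitted light.
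6. **Start longer chases earlier.** Protein turnover continues throughout, so all strains must be imaged at the same age. Add wild type at the longer chase to reveal effects of the wait itself.
7. **Locate poorly labelled vacuoles another way.** Red signal in those cells may lie elsewhere, so use transmitted light or an independent marker, and report the incompletely labelled fraction. Validate protein markers, since many enter the lumen at this stage.

Let your own pilot decide. Support for these delays is limited and qualitative, their cause is unknown, and 3 hours is a working value that may vary with medium and background. Neither extra time nor extra dye is known to give clean mutant labelling.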